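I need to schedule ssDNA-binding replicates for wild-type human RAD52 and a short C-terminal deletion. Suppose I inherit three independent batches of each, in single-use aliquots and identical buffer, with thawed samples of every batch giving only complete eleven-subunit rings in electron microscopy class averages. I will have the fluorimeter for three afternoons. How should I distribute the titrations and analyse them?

Repeated freezing and thawing won't matter, because each tube is used once. I am comparing oligomers, though, and an apparent affinity change can reflect unequal mixtures of structures. With RAD52, tail deletions can shift open rings towards closed ones that bind about tenfold more weakly. Only some labs see that mixture, which is why each preparation needs checking, normally by cation exchange and microscopy.

For these batches, the microscopy already answers it. All are closed rings, so I have matching forms and nothing to separate. A direct comparison will tell me how the deletion affects binding by closed rings.

I'll run one wild-type batch and one mutant batch each afternoon, in duplicate and in alternating order, over the same ring concentrations. I'll average the duplicates and compare log Kd across the three pairs, treating batches as the replicates.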